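**Judging folding from antibody binding in an alanine scan**

In a heavily glycosylated, disulfide-rich membrane protein, lectin-capture ELISA of lysates can flag far fewer mutants as globally misfolded than flow cytometry of fixed, permeabilized cells. Relying on ELISA alone can make a region look tolerant even when most substitutions there impair function.

The gap is large in the E2 back layer of hepatitis C virus E1E2 (strain H77), while the formats appear to agree in most other regions. Its size and direction shouldn't be assumed for other proteins or protocols.

The cause is unknown. Solubilized, captured protein may present its epitopes differently, or an ELISA near saturation may hide partial losses. Neither format is established as the better measure of folding, and flow cytometry can miss a candidate epitope residue that ELISA detects.

Antibody binding reports only on the protein as prepared and assayed, and mutants that pass in both formats can still lose function. With any similar protein, titrate the assay, name the format in your conclusions and cross-check important mutants, including those that passed:

1. Titrate antibodies against wild type into the linear range. For flow cytometry, 0.33–2.0 μg/ml is a workable starting range, with signal above five times background.
2. Alongside ELISA, run the conformational antibody panel on cells fixed in 4% paraformaldehyde and permeabilized with 0.1% saponin. This can expose binding losses that ELISA misses, and costs a few plates for selected mutants.
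3. Subtract mock signal and normalize to wild type. In each format, flag possible global misfolding when all conformational antibodies fall below 50%.
4. For epitope mapping, a workable rule is to exclude flagged mutants and those below 40% expression, then require binding below 25% for the test antibody and above 75% for at least one control antibody. Residues that act indirectly may still pass.

Before repeating a whole library, take about ten mutants that passed ELISA, including buried and conserved positions. Split replicate transfections between flow cytometry and ELISA at both usual and linear-range dilutions, with wild-type, mock, misfolded and expression controls.

ELISA alone, run in the linear range, is appropriate when you only need to know how solubilized, captured antigen binds antibodies. Either format can identify the key residues of linear epitopes.

For claims about fold tolerance, let the sample decide. If the calls agree, keep ELISA and spot-check important mutants. If dilution removes the disagreement, adopt the diluted conditions. If it persists, retest the region in both formats, label discordant mutants format-dependent and withhold any claim of tolerance until an independent stability or functional assay supports it.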